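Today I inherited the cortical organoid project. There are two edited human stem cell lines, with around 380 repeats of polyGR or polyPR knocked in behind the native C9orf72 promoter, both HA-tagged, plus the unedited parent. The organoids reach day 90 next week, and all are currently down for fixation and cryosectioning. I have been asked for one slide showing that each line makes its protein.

I need to freeze some unfixed. Long polyPR at native levels can stay invisible in sections with both HA and PR antibodies, however well polyGR stains. That comes from limited mouse evidence, so I'll still try both, but two blanks won't establish absence.

My slide will rest on RT-qPCR from a shared upstream exon junction into the tag, plus sandwich immunoassays on organoids sonicated in RIPA with 2% SDS. The parent supplies background, and the opposite line checks specificity. If lysate is positive and sections aren't, I'll write "expressed, location unknown".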